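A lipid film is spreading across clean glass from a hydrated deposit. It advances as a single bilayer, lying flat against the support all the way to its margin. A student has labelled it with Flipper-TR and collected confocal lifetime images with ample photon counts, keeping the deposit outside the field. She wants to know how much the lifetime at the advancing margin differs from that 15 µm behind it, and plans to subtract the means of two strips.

Begin with what a pixel contains. If a fraction f of its photons comes from unadhered membrane, its intensity-weighted mean lifetime at distance d from the edge is

τ(d) = τₛ(d) + f(d)·δ,

where τₛ belongs to the supported membrane and δ is the extra lifetime of unadhered membrane. Subtracting two strips gives

Δτ = Δτₛ + [f(edge) − f(interior)]·δ.

For cells on glass, δ is about 0.25 ns, and f rises where the membrane curves upward at the outline. That is the likely source of their 1–2 µm high-lifetime rim, which adhered vesicles also show. In those samples, one must measure beyond the rim or cancel it against another edge.

This film, however, is one bilayer supported right up to its margin. No upper membrane enters the section, so f is zero in both strips and Δτ = Δτₛ.

The student should proceed as planned, keeping the margin, subtracting the interior mean and estimating uncertainty across independent preparations. Translating the result into tension requires calibration for her lipid mixture, since the probe's response can reverse sign far from demixing.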